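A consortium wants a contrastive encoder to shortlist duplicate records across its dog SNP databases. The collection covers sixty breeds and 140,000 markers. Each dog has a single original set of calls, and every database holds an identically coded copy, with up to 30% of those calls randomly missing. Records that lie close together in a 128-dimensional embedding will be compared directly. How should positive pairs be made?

The obvious method is masking, which leaves labelled gaps among exact values. Pairs made that way probably encourage a network to recognise individuals by their fine detail. This does harm when the goal is to group different individuals, and in ancestry mapping masking alone misplaces several times as many new dogs as allele flipping does.

Here, though, recognising the individual is the goal. Duplicates descend from one set of calls, so they can differ only in which entries are absent. Two records with conflicting genotypes belong to different dogs, and there is no reason to train the encoder to draw them together. The standard practice of imitating the variation expected in use applies directly.

The consortium should make each pair by masking two copies of a record independently, at rates spanning zero to 30%, encode missing as a fourth state, and use other dogs as negatives.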